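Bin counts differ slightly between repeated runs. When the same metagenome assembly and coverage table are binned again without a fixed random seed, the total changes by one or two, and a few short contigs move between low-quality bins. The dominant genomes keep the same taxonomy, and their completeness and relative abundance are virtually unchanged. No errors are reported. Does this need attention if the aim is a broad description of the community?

No, this is normal variation. Many binners include random steps, so short contigs with weak composition and coverage signals can land in different bins each time. Your dominant genomes keep their taxonomy, completeness and abundance, which is what a broad community description rests on.

Keep one run for all downstream work, save its contig assignments, and record the software version and settings. Set a fixed seed for future runs (a nonzero one in MetaBAT 2, where zero means random). When writing up, report the number of bins passing a quality threshold, commonly at least 50% complete and under 10% contaminated, since that is more meaningful than the raw total.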